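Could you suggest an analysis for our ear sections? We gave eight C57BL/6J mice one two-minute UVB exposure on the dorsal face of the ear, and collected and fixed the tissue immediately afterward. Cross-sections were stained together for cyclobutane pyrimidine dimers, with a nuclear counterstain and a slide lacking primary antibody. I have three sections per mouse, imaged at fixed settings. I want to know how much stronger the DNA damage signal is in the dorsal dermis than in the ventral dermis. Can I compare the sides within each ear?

Yes, a within-ear comparison suits this experiment. The time to distrust it is when dermal melanin is measured after weeks of one-sided UVB. Pigment on the shaded face can then sink below that of unirradiated mice, so using it as a baseline exaggerates the response. Your ears were fixed straight after a single brief exposure, which leaves no time for that slow tissue change, and you are measuring lesions formed directly by the light. You can go ahead with the ordinary paired analysis.

1. Confirm the orientation of every section, and draw dorsal and ventral dermal regions along the same stretch of cartilage. Leave out the epidermis, hair follicles, folds and torn edges.

2. Identify nuclei from the counterstain, so that weakly damaged cells are as likely to be included as bright ones. Check that the dimer channel is not saturated.

3. Measure the mean dimer intensity in each nucleus, and subtract the background from the corresponding region of the slide lacking primary antibody.

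4. Average the nuclei within each region, then average the three sections. Every mouse now contributes one dorsal value and one ventral value, and your sample size is eight.

5. Subtract ventral from dorsal for each mouse. Plot the pairs joined by lines, and inspect the differences for outliers or strong skew.

6. Report the mean difference with its 95% confidence interval, which is the mean ± 2.36 × SD/√8, where SD is the standard deviation of the differences. A paired t-test gives the corresponding P value.

I would use the difference as the main result, because the ventral signal may be close to background, which would make a ratio unstable. Describe it as the excess dimer signal in dorsal over ventral dermis immediately after exposure. You need no additional animals to answer that question.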